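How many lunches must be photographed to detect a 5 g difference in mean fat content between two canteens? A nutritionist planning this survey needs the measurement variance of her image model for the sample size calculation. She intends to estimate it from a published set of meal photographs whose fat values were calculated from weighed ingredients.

Reference fat is the sum of ingredient weights times fat fractions, so it inherits every mistyped weight. If k of n references carry a large excess E, residual variance rises from s² to roughly s² + kE²/n. Required sample size scales with total variance, so rare slips can demand many unnecessary lunches.

Before scoring, check for impossible totals, implausible ingredient portions and mismatched sums. Fix only independently evidenced errors, recompute fat and exclude irreparable records. Report the variance under both original and corrected labels, with counts of changes, and plan with the corrected figure.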